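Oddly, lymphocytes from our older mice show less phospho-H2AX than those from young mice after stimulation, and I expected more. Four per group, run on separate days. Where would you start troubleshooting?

I'd start with how well the cells activated. Stimulated lymphocytes make much of their γH2AX during replication, and old cells often respond more slowly, so your result could be real without meaning less damage.

1. Fewer old cells may be in S phase. Add a 30 to 60 minute pulse of 10 µM EdU and a DNA stain, then compare γH2AX within each phase at 24, 48 and 72 hours. Check activation with CD25 or CD69.
2. Day-to-day variation could explain everything if young and old were run separately. Plot your existing data by date, then run both ages together with one antibody mix and fixed settings.
3. The populations may differ, since old mice have fewer naive T cells. Compare within CD4 and CD8 subsets using CD44 and CD62L.
4. Damaged old cells may be dying and dropping out of your gate. Check absolute counts, viability and cleaved caspase-3.

One same-day experiment with EdU, subset markers and unstimulated controls should separate these. If the gap disappears within matched subsets and phases, it reflects proliferation or composition. If it persists, give resting cells 2 Gy or an hour of etoposide to test their signalling, and use a comet assay to measure breaks independently. Four per group is thin, so confirm it in another cohort.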